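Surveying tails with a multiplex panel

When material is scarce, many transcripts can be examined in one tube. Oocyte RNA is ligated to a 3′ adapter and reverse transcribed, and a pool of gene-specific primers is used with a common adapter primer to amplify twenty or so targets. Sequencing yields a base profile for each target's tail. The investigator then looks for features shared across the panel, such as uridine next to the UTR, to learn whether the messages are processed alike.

A quick reading would mistake agreement across targets for proof of a common pathway. Every target underwent the same ligation-PCR workflow, which can show abundant first-position uridine where other methods find little. Reprocessing those reads cannot exclude this.

Prepare ribodepleted RNA-seq libraries from the same stage and collect a few dozen junction reads per transcript. At each early position, divide uridine counts by the tails reaching it, then compare frequency and location between methods. Interpret only matching features, and report the rest as possibly technical, without proposing a mechanism.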